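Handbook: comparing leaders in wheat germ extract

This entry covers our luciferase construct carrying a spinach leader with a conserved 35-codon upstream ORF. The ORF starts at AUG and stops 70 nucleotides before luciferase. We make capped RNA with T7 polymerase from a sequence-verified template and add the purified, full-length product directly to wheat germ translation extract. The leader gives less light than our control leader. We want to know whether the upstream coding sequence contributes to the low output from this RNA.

Use the standard comparison of native and frameshifted leaders.

Extra screening is needed when a candidate drawn from cellular transcripts might be a piece of the main protein, separated by splicing or annotation. Even real regulators can be fused in about a quarter of homologous records, so that question calls for a fused fraction calibrated against known regulators. This assay uses one defined RNA in a translation extract, with no splicing step. The upstream stop is verified, and counting fusions in other species would not change the interpretation.

1. Make a mutant that shifts frame at the beginning of the conserved region and returns to frame before the stop. This changes the peptide while retaining the start and termination sites.
2. Sequence the mutant template. Check for new AUGs or premature stops, because either could change luciferase output independently of the peptide.
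3. Transcribe and cap both RNAs in parallel. Check their integrity and concentration, since damaged or poorly capped RNA can mimic repression.
4. Translate equal amounts in the same batch of extract, adding a fixed amount of a second reporter RNA. This control accounts for differences between reactions. Keep RNA input and incubation time within the linear range.
5. Divide luciferase activity by control activity, then by the amount of reporter RNA relative to control RNA in the reaction. This helps distinguish translation from RNA survival.
6. Repeat with independent RNA preparations so that one unusual batch cannot determine the answer.
7. Interpret consistently higher mutant output as support for sequence-dependent repression. An unchanged signal is inconclusive, because the extract may lack a required metabolite or condition.

Record the conclusion as applying to this RNA under these assay conditions. Establishing how much the leader regulates its own gene in spinach requires measurements in the plant.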